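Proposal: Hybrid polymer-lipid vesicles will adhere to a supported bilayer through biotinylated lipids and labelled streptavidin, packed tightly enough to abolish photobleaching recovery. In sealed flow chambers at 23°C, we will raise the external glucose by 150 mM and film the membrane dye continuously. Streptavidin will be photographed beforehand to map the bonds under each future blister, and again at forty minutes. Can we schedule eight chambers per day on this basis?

Review: Evaporation is the obvious worry in a long osmotic experiment, but sealing the chambers deals with it.

The timetable depends, though, on something that is quiet in easy conditions staying quiet in hard ones. Easy conditions tend to understate any effect that needs a system to be pressed. Nitric oxide barely shields gut bacteria from a β-lactam antibiotic in rich broth, but protects them well in minimal medium, probably because they then lack other ways to sustain the membrane energy that killing requires.

The relaxed contact is your rich broth, and bond movement is the understated effect. Your initial map could be obsolete within seconds, leading you to score departed bonds as ruptured. The late photograph cannot settle this, since by then blisters may have budded and bonds may really have broken.

In ordinary lipid vesicles, blisters stretch seemingly frozen biotin-neutravidin bonds and drive them aside intact, far more forcefully than diffusion could. Crowded patches get smaller, more peripheral holes, which are still empty of linker. For hybrid membranes this remains a suspicion, so give the first day to checking it. Acquire both channels from the first seconds, compare domes with dark holes, and track background-subtracted streptavidin intensity summed over the adhered area, allowing for bleaching. If holes open while the sum holds, schedule early two-channel filming for every chamber.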